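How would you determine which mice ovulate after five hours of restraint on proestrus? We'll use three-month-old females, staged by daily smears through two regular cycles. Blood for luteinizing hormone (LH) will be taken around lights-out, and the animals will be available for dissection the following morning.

Mistaken staging is the usual worry, but your daily smears address that. Think instead about the gap between trigger and inspection, during which an early response can pass out of view. In yeast, silenced DNA initially shuts out an induced polymerase, then leaks, possibly through fleeting openings, so late sampling understates the silencing.

What fades for you is the evidence in the ampulla. Some stressed mice apparently ovulate early, and their oocytes have moved on by morning, so the customary ampullary count would miss them.

Don't accept an empty ampulla as failed ovulation, even alongside flat LH. Dissect out both oviducts intact 16 to 17 hours after the expected peak, with unstressed controls to confirm the timing. Count any ampullary oocytes, and if there are none, work along the entire oviduct with fine needles. Note position along with number, and reserve "no ovulation detected" for mice with both tubes searched and empty.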